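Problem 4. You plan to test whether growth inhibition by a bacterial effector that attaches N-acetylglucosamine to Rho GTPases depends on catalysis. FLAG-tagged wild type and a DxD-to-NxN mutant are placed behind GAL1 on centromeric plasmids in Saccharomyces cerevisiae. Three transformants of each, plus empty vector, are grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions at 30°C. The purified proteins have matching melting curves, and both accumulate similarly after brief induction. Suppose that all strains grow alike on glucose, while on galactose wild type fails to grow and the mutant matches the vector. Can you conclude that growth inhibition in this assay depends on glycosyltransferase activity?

Your spots register whether cells can form colonies on galactose while making the protein. Wild type could fail because of its activity, the burden of expression or a defect in the strain, while the mutant could grow because it lacks activity or because little properly folded protein is present.

Equal growth on glucose argues against unequal loading or generally sick transformants. The vector controls for the switch from glucose to galactose, including the lag as repression lifts, and an unrelated inability to use galactose is very unlikely to occur in all three wild-type transformants and none of the others. Centromeric plasmids limit copy-number variation, and both proteins carry the same tag.

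The most serious alternative is that the substitutions simply destroy the protein. Matching melting curves argue against that, and similar accumulation shows that yeast can make both. Brief induction is the appropriate comparison, because later measurements would be distorted by the sickness of cells expressing wild type. These observations also make nonspecific expression burden a poor explanation, since a similar amount of a nearly identical protein is harmless.

Could the mutant have lost a toxic binding interaction instead? That is formally possible, but the DxD motif coordinates the metal and sugar nucleotide needed for transfer, and NxN is a conservative change directed at that chemistry. With folding and abundance preserved, nothing here points to a separate binding defect. Any residual activity in the mutant would not undermine the contrast either, since it is evidently too low to inhibit growth. The experiment does not identify which yeast protein is the relevant target, but your claim does not require that.

Yes, you can conclude that growth inhibition in this assay depends on the effector's glycosyltransferase activity. The risk of a misleading mutant is small, and you can proceed as planned.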